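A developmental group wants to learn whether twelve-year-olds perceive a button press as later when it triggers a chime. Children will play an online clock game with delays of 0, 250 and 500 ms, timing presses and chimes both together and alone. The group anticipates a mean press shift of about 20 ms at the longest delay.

Would that shift establish altered perception?

No. Reporting the chime by mistake on 4% of those trials also gives 20 ms.

Why check for this in children?

Among adults online, a wrong-event model fits about one in five best and can win the pooled fit. The proportion in children may differ.

What should the group do?

It should examine each child's untrimmed answers for clusters at the other event, compare null, wrong-event and causal-inference models by AIC per child, and publish findings with and without children whom the wrong-event model fits best.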